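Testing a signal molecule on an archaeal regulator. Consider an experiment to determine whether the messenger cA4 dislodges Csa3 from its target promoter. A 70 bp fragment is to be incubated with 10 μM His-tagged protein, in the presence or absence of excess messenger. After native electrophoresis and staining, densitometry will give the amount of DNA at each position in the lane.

Under these conditions, expect protein and DNA to precipitate together. The messenger prevents visible precipitation and increases free DNA without visibly depleting the soluble complex, so the fastest band cannot establish release. Always include an unrelated fragment of comparable length. Scale the free, complex, well and smear signals to the DNA-only total, and treat any shortfall as missing material. Next, centrifuge the mixtures, determine what remains dissolved, and measure affinity there with and without cA4. Conclude that promoter binding weakens only when Kd rises by more than replicate variation and the change caused by a nonbinding analogue.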